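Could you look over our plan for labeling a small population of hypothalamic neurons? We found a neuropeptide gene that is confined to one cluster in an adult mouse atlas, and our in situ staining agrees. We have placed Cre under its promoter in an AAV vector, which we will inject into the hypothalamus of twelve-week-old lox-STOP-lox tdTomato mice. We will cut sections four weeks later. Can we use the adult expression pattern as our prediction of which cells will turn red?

The usual approach is to predict labeling from adult expression, and its weakness is that Cre records a cell's history. When a mouse inherits constitutive Cre, a brief pulse in the embryo can mark all descendants of the cells involved. Tnfrsf17 (BCMA), for instance, is confined to antibody-secreting cells in adults but is transcribed at the 4- to 8-cell stage, and BCMA-Cre labels the whole animal. Inherited drivers therefore need a stage-by-stage expression check through early post-implantation development.

Your Cre arrives by injection at twelve weeks. It was never in the embryo, so early activity of this gene cannot have switched on the reporter. Adult expression is the right starting prediction, and you can go ahead.

1. Inject a pilot group at a few vector doses, since promoter fragments can lose specificity at high doses.
2. Include a vehicle-injected reporter littermate to measure background.
3. At four weeks, stain for the neuropeptide transcript.
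4. Count the fraction of red cells that express it, and the fraction of expressing cells near the injection that are red.

Use the dose that gives adequate coverage with the best specificity.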